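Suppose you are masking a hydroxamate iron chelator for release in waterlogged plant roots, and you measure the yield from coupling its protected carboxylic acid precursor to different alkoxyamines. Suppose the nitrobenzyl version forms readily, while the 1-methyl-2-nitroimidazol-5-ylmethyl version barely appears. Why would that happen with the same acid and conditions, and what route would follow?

Coupling yield depends on activated acid meeting intact alkoxyamine. Your acid is shared, which points to its partner, and the nitroimidazole alkoxyamine is unstable in practice. Spontaneous breakdown and hydrazine damage during preparation are both unproven explanations.

Either way, attaching the mask last removes that reagent. Make the hydroxamic acid with other nitrogens protected, deprotonate with sodium hydride in DMF at −5 °C, add the chloromethyl nitroimidazole, and let it reach room temperature. Di-Boc panobinostat gives about 70–85% this way. Pilot it on your chelator, small and unheated to limit runaway risk.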